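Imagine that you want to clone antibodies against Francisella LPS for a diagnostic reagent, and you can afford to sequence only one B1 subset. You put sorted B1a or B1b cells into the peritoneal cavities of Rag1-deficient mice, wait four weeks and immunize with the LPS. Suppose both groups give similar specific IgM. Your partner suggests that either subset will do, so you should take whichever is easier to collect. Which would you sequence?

You can't choose yet. Your B1a recipients may now hold both subsets, and their antibody could come from either. Some laboratories find this mixing and others don't, so look for yourself. Wash out each mouse's peritoneum, count live cells, and multiply by the fraction in each B1 gate, CD5-positive and CD5-negative. If the groups still resemble their inputs, trust the comparison. If they have mixed, don't just pick the subset whose numbers track IgM, because today's CD5 stain doesn't tell you a cell's origin. In that case, split your sequencing budget between both subsets.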